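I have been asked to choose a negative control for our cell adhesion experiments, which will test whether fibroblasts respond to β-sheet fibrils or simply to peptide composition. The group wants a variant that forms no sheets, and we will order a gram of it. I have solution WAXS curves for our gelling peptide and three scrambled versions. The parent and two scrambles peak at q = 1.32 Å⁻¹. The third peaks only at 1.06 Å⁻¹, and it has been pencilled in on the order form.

What I need is proof that this scramble makes no sheets, and these curves cannot give it. With d = 2π/q, the others show the 4.8 Å strand spacing and this one shows 5.9 Å. Reflections depend on the whole lattice, so obliquely packed strands could sit 4.8 Å apart without producing that peak. The 5.9 Å could be sheet stacking, although it is below the usual 8–12 Å. I might end up comparing fibrils with fibrils.

I will hold the order and run amide I infrared in D₂O after removing trifluoroacetate, matching concentration, acidity, counterion and age to the WAXS sample. I also want cryo-EM and small-angle scattering.

A strong, narrow band near 1620 cm⁻¹ together with fibrils disqualifies it. I would then record differently packed β-sheets, with stacking marked as tentative because it rests on analogy until someone diffracts an aligned sample. A usable control should have no β-sheet band, no fibrils and negligible scattering, and it must stay that way under our culture conditions.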